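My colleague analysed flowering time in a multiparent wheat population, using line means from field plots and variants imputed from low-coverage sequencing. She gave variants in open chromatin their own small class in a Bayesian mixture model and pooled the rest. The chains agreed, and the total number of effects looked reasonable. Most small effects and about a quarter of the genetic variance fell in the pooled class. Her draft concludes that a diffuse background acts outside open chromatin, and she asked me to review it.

The conclusion needs a calibration first. Multiparent lines inherit long founder haplotypes, so a causal variant in open chromatin has many correlated partners in the pooled class. Sequencing does not remove that ambiguity. The model can credit those partners with both effects and variance, while still converging and giving a sensible total.

She should generate artificial line means from her own genotypes, matching the number of lines, the class sizes and the heritability of those means. The first set should have causal variants only in open chromatin, and later sets should have rising proportions elsewhere. After refitting replicates, she should report every setting that recovers her table of counts by class and component, along with its variance split.

Leakage ranges from slight to thousands of tiny effects, and evidence from livestock simulations cannot say where wheat will fall. If it proves slight here, her background interpretation gains support. If the first set already resembles her results, she should write that they cannot establish an outside contribution, without claiming that open chromatin explains everything.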